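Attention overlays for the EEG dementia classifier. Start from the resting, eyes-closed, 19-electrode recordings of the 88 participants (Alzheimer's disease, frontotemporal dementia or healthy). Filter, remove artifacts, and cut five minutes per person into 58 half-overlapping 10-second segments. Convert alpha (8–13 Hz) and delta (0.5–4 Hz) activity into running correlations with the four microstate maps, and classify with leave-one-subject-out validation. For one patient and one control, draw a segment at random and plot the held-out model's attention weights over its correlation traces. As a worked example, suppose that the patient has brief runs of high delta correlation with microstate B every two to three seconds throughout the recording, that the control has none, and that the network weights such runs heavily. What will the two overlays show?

Attention overlays are most familiar from text and images, where each example contains the feature that determines its label, and that feature occupies an identifiable place. Resting EEG has no stimulus to anchor events, and the diagnosis belongs to the person, so a randomly drawn segment could contain nothing distinctive. That would matter if the runs were rare or confined to part of the recording. Here they recur every two to three seconds throughout, so almost any 10-second segment should contain roughly three to five. They are also localized, giving attention something to pick out.

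A second concern is that attention need not align with the informative input, because earlier layers can mix information across time. Mixing over several seconds could merge neighboring runs, but the network is stated to weight these runs heavily, so modest broadening of the peaks is the likelier effect.

Finally, attention weights are usually normalized within each segment. The control must therefore receive weight somewhere, and separately rescaled colors could make small fluctuations look important. A shared scale prevents this.

The patient's overlay should show about three to five bands of high attention, two to three seconds apart, aligned with the runs of high delta correlation with microstate B. The control's should lack that pattern, with weight spread more diffusely or falling on other fluctuations. The pair will illustrate what the model attends to in these two people, although it cannot establish how common the pattern is across patients.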